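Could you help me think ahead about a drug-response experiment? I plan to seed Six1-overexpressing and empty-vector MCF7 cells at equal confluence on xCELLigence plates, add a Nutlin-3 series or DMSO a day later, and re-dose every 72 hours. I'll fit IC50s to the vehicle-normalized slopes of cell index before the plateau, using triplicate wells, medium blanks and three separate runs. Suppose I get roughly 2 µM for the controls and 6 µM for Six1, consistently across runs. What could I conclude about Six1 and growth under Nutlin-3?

My first thought is that cell index reflects attachment and spreading as well as cell number, and Six1 can change MCF7 morphology. However, a constant difference in impedance per cell cancels when I normalize each line to its own vehicle. To create a threefold IC50 shift, Nutlin-3 would have to change impedance per cell substantially, and differently in the two lines, across the middle of the dose range.

Is that likely? MCF7 cells have wild-type p53 and mainly arrest under Nutlin-3, often enlarging and flattening. That could inflate the signal, but I would expect it most in whichever line responds more strongly, which would tend to narrow the gap. Sustained proliferation should also outweigh a limited change in cell area over several days. I also wonder about different baseline growth rates, but normalized slopes before the plateau are much less sensitive to this than endpoint readings are.

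I would therefore conclude that the Six1-overexpressing cells are about threefold less sensitive to growth inhibition by Nutlin-3, as measured by impedance, and maintain growth better at intermediate doses. They still respond at higher doses. This fits a dampened p53 response, although the curves alone do not establish that mechanism or distinguish less arrest from less death.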